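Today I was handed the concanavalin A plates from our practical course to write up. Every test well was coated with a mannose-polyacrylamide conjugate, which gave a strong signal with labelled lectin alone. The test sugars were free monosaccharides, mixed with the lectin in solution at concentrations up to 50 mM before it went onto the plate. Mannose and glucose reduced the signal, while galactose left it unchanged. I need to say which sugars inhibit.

The galactose result is a negative from a plate with one carrier, so I should consider whether presentation could explain it. That problem arises when the candidate itself is attached to a carrier, whose spacer, density or adsorption may prevent binding. If I were excluding immobilized candidates, I would want albumin and polyacrylamide versions, a cold incubation at 4°C and some natural material.

But these candidates were free in solution. Galactose had no carrier to hide it. The only conjugate is the mannose coating that reports available lectin, and its strong signal shows that this pairing works. Buying albumin conjugates would not help answer my question.

I'll do the usual analysis. After subtracting background, I'll calculate percent inhibition as 100 × (1 − signal with sugar / signal without sugar), check that replicates agree, and plot it against concentration. Then I'll report that mannose and glucose inhibit, and that galactose gives no detectable inhibition up to 50 mM at the assay temperature.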